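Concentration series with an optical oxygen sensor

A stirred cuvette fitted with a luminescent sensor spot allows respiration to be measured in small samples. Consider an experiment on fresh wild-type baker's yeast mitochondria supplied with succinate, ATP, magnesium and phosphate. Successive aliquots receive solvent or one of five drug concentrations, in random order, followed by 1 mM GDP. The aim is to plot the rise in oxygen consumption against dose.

Whichever dose comes first can distort the curve, however the order was chosen. GDP may stimulate the initial aliquot about 2.3-fold, whereas later aliquots stay near 1.25-fold for hours. Therefore, begin with a drug-free GDP measurement and present it outside the fit. After 15–30 minutes, repeat solvent controls until two consecutive baseline-subtracted responses match within normal repeatability. Only then run the doses, balanced among controls, and end with another control. These checks are essential because the evidence covers one strain in one laboratory, and waiting alone has not been shown to suffice.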